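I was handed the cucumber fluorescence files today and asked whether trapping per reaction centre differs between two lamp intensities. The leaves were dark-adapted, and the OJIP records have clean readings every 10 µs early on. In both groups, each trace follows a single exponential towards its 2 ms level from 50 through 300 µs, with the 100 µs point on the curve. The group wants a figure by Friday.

Could the lamps have biased the initial slope? That happens when growth light changes PSII connectivity, making the rise more sigmoidal in one group. Each trace's fluxes would then need multiplying by one plus its curvature constant, C.

These traces already match the exponential expected of independent units, so C is essentially zero and I can use the ordinary JIP-test. With F50 and F300 at 50 and 300 µs, FJ at 2 ms and maximum Fm, I will calculate:

- M0 = 4(F300 − F50)/(Fm − F50)
- VJ = (FJ − F50)/(Fm − F50)
- TR/RC = M0/VJ

Then I will compare the groups and draw the figure.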